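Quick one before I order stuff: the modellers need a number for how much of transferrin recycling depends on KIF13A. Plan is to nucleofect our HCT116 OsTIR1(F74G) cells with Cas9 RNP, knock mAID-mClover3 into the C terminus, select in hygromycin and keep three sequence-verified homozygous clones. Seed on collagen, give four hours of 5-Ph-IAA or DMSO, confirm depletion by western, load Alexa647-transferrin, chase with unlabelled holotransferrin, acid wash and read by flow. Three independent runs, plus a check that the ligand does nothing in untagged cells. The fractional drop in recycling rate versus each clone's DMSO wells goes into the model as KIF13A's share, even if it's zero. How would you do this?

The flow signal reports labelled transferrin still inside the cell, and its decline during the chase gives the recycling rate. Acid washing removes surface label, unlabelled holotransferrin limits recapture, and mClover3 is spectrally well separated from Alexa647. Ligand effects are covered by the untagged cells, while four hours of depletion leaves little time for transcriptional adaptation. Other motors could take over immediately, but that is a legitimate part of how much recycling depends on KIF13A.

The harder question is what else would produce a zero. The comparison measures only the activity that the tagged protein still had before ligand was added. KIF13A engages cargo through its stalk and tail, so a bulky C-terminal fusion could impair it or lower its abundance. Homozygous clones would then have spent weeks adapting to its loss, and degrading the fusion would change little despite a convincing western. The F74G system minimizes leaky degradation but cannot protect against a damaging tag. All three clones would share the defect, and testing the ligand in untagged cells does not address it unless the baselines are also compared.

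Functional protein could also escape depletion. Any splice form ending in a different coding exon or reading frame would lack the degron, even in a homozygous clone. A blot against the tag would show complete loss while that form kept working.

The design is worth pursuing with two precautions, since both risks are plausible, though neither is established, and both would understate the share. First, compare untreated clones with the parental line for absolute recycling rate, KIF13A abundance and endosomal tubule formation, the last because adaptation could normalize the rate alone. Second, check the expressed 3′ ends before ordering guides, and confirm depletion with an antibody against a region shared by the isoforms. If those checks pass, even a zero can go into the model with reasonable confidence.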